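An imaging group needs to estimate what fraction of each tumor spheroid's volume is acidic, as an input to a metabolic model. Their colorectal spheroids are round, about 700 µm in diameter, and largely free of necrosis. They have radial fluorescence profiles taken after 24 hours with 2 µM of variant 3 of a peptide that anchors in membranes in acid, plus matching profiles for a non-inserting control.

Fluorescence from this peptide, pHLIP, sums surface adsorption and accumulated insertion. Adsorption falls inward, while acid-driven insertion rises and apparently persists, overcoming restricted delivery within a day. Their sum gives a moderate rim, a valley around 50-100 µm, and a much brighter center. Counting everything fluorescent therefore wrongly includes the rim. Instead, find the depth b beyond the valley where probe rises without control. For spheroid radius R, the acidic radius is R − b, so the volume fraction is ((R − b)/R)³. Measure b yourself, since these depths come from one line.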